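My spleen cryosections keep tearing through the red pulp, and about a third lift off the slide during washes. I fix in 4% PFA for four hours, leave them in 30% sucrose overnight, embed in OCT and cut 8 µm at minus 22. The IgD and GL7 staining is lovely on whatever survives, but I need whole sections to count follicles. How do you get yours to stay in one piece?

My best bet is that the block is too cold. Blood-rich red pulp is brittle at minus 22, and cracked sections lift more easily, so both problems may share a cause. I'd work through these in order.

1. Cut warmer. Let an existing block equilibrate for 30 minutes at minus 16, then cut 10 to 12 µm with a fresh blade and a slow, even stroke. Go a degree or two colder if sections wrinkle or compress.

2. Improve adhesion. Use fresh charged slides, such as Superfrost Plus, and dry sections for at least an hour at room temperature before staining or freezing. Let stored slides warm in a closed box to avoid condensation. If they still lift, try gelatin-coated slides or five minutes in 2% PFA after drying.

3. Wash gently. Lower slides into a jar of buffer without rocking, never pipette directly onto tissue, and keep detergent low, since IgD and GL7 don't need permeabilization.

4. Extend cryoprotection for new spleens. Overnight may be too short, so use 15% sucrose and then 30% until the tissue sinks, often 24 to 48 hours in total. Blot it, leave it in OCT for 30 minutes, and freeze in isopentane on dry ice. Keep your fixation, since the staining works, but cut the spleen into three or four pieces first so the center fixes evenly.

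To tell the causes apart, inspect a few sections before staining. Cracks parallel to the blade edge suggest cold or a loose clamp, while a repeating tear along the cutting direction means a nicked blade or anti-roll plate. Holes suggest ice damage, and separation from the OCT suggests leftover surface sucrose.

For precious blocks that still tear, adhesive tape transfer is the fallback. When counting, use three or more levels at least 200 µm apart and report follicles per unit area, so that one lost section doesn't cost you a mouse.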